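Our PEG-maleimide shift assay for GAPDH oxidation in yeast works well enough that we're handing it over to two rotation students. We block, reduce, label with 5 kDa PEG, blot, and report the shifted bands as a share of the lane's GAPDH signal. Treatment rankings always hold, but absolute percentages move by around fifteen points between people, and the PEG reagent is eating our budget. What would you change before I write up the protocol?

I'd first standardize the blotting, since PEGylated GAPDH transfers and binds antibody differently from the unshifted protein. Fix the gel percentage, wet transfer conditions, antibody dilution and quantification boxes, and stay within the linear range. Include untreated, fully reduced and labeled, and no-PEG controls, plus a frozen oxidized reference on every gel.

Have both students process one split lysate, then blot each other's samples to separate chemistry from blotting variation. Specify TCA quenching and pellet washing precisely, because leftover NEM or reductant lowers labeling.

To save PEG, remove the reductant thoroughly (TCEP also consumes maleimide), label in 20 to 30 µL, and titrate from 2 mM down to 0.25 mM, choosing twice the lowest saturating concentration. Store dry aliquots, dissolve them just before use, and report results relative to the reference.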